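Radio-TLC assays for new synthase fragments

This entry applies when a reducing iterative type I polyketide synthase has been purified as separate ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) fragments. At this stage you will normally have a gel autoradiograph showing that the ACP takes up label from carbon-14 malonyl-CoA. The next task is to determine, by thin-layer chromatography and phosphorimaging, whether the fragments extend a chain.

1. Always assay *E. coli* holo-ACP alongside the native carrier, at matched holo concentrations. An excised ACP can label strongly yet yield nothing with an active KS, even after optimization. A free-standing carrier may succeed, though the evidence comes from one bird synthase.
2. Verify KS priming and loading of both carriers, because either failure also empties a lane. Include a no-AT control to reveal self-loading.
3. Incubate 100 µM ACP, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and [2-¹⁴C]malonyl-CoA, and 4 mM NADPH at pH 7.5 for three hours at room temperature. This label survives decarboxylation.
4. Hydrolyze in 0.35 M KOH at 65 °C for 20 minutes, because product remains carrier-bound. Acidify, extract and chromatograph beside 3-hydroxybutyrate.
5. Include no-KS, cerulenin and inactive-KS lanes to establish the spot's origin. Product with only bacterial ACP then implicates the excised carrier.
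6. If both carriers fail, check KR activity on each acetoacetyl-ACP and try the intact synthase, because the KS fragment may be defective.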